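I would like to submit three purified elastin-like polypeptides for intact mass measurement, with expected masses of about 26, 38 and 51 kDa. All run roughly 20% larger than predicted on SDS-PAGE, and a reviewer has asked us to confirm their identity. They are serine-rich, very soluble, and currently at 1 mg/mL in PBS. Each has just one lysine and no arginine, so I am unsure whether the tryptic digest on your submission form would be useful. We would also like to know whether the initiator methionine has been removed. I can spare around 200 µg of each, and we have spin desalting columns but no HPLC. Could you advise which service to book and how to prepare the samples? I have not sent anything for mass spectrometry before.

Please book intact mass analysis by electrospray LC-MS and skip the digest, as trypsin would give at most two unwieldy fragments. Intact mass should be accurate to a few daltons, easily showing the 131 Da loss of methionine. ELPs commonly run large on gels.

Exchange 100 µg of each into water or 20 mM ammonium acetate using your spin columns, ideally twice, because PBS suppresses the signal. Add no detergent or glycerol, and keep the rest as backup.

Send about 50 µL at 0.5 to 1 mg/mL, frozen in labelled low-binding tubes. Include the buffer, full sequences with tags, and expected average masses with and without methionine. Ask for deconvoluted spectra for your reviewer, and mention the scarcity of basic residues, as we may try MALDI if electrospray signal is weak.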